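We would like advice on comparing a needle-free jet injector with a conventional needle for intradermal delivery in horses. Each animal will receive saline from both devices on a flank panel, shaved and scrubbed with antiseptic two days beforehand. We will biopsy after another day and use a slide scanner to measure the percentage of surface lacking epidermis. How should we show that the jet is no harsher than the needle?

Ordinarily you would rest the panel and treat matching percentages as equal gentleness, but both could largely reflect your preparation. Shaved, scrubbed horse skin can remain microscopically ulcerated and inflamed for days while appearing healed, obscuring a difference between devices. Use gentle clipping for both, and save the razor until immediately before biopsy. Scan untouched and prepared, uninjected samples as well, and count only loss beyond that background as injection injury. The evidence is slim and this workaround untried, so check it on pilot samples. If uninjected skin still ulcerates, matching percentages cannot clear the jet.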